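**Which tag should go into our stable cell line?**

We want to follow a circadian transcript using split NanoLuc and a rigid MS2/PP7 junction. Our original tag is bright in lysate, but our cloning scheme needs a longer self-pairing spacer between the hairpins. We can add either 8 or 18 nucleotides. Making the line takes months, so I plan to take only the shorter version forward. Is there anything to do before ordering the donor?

**Best answer:** Favor the 18-nucleotide addition. Your spacer supplies both helix strands, so halve the added nucleotides, then multiply by 33 degrees. Eight gives about 130 degrees, approaching a half turn, which can extinguish signal despite flexible protein linkers. Your line could then look as though it never expressed the transcript. Eighteen gives about 300 degrees, approaching a full turn, where the extra distance costs only part of the signal. This conversion is inferred from one scaffold family, so fold both tags and compare them with the original at equal RNA amounts before ordering.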